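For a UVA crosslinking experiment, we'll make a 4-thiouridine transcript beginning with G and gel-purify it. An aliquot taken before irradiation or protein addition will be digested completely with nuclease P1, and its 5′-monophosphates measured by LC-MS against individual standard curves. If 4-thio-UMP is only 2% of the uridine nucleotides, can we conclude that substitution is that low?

Differences in ionisation would be most people's first doubt, and your separate standard curves deal with them.

Monitoring one form does give a false shortfall when some of the target exists in another. Influenza primers suited to bird strains, for example, often miss pig strains, probably through sequence mismatch. Closer to home, monophosphate searches of TiO₂-enriched crosslinked peptides can miss the leading adduct, a diphosphate of +385.9916 Da.

But that is a product of crosslinked material, and your aliquot will have met neither UVA nor protein. Complete P1 digestion of such RNA releases its internal residues as 5′-monophosphates, and the terminal triphosphate is on G. You are therefore measuring the form that your uridines will take. Go ahead, and read 2% as about one substitution per fifty uridine positions.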